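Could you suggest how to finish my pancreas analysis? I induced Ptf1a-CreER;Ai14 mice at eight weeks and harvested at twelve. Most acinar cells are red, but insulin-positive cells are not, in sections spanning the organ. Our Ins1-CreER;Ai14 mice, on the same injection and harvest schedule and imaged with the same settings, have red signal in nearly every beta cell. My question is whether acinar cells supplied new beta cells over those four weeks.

Go ahead and count red cells among insulin-positive cells per mouse, reporting no detectable acinar contribution and the number examined. An unvalidated reporter would call for a second one, since changing drivers preserves its blind spots. CAG-CAT-EGFP, under P0-Cre or Wnt1-Cre, can skip postnatal olfactory neurons amid labelled neighbours, though P0-Cre with ROSA26-lacZ marks a subset. Labs disagree on this, so always check locally. Your two crosses already do so: Ai14 recombines at eight weeks in both cell types and is visible in beta cells at twelve. Your negative stands.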